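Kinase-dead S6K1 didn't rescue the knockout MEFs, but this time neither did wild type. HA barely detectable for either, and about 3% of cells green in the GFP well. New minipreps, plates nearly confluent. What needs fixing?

The transfection needs fixing. With 3% green cells and barely any HA, neither construct has been tested yet.

Confluence is the likeliest culprit, since MEFs transfect poorly at best and worse when crowded. Split them the day before to reach 50 to 70% at transfection. The minipreps come next, because endotoxin and salt reduce efficiency, and RNA inflates the measured concentration. Use endotoxin-free midipreps and check on a gel that they're mostly supercoiled. If the GFP was an old, trusted prep, that points to the cells or reagent.

To separate these, transfect trusted and newly miniprepped GFP at both densities, starting with 2.5 µg DNA per six-well well and 2 to 3 µl lipid per µg. Put the HA constructs into HEK293T cells alongside to confirm that they express.

If the MEFs stay below roughly 30%, switch to nucleofection, or make retroviral or lentiviral pools, which usually give a more even rescue. Check first which resistance markers the knockout line already carries. When you repeat the experiment, confirm similar HA levels for both constructs, and interpret kinase-dead only once wild type rescues.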